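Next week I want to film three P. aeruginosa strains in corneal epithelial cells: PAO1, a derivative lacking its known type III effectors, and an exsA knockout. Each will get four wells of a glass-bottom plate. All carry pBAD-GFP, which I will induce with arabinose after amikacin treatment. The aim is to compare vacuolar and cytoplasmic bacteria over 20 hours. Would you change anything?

Yes, I would change two labels. Inducing pBAD-GFP cuts PAO1's effector secretion in broth, and cytoplasmic spread appears less often than with a type III secretion promoter driving GFP. Does induction also weaken secretion inside cells, making wild type resemble the vacuole-bound knockout? My best guess is that it does.

Your effectorless strain still has the secretion machinery, so give both it and PAO1 the promoter reporter, and limit those conclusions to bacteria expressing the system. The knockout cannot light that reporter, so keep its pBAD-GFP and add arabinose only there.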